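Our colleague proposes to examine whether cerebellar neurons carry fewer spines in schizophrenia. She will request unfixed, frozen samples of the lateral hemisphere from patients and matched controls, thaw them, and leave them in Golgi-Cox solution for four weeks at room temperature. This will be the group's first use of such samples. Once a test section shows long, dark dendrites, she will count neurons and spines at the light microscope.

The plan needs a different incubation temperature. With human cerebellum that was frozen unfixed, a month at room temperature leaves invisible about three quarters of the neurons that impregnation near 0 °C would reveal. Her test section would not warn her, since warm staining produces a few long dendrites even while it misses many cells and spines. Moving to 37 °C would leave the spines almost unstained.

She should cut the thawed samples into 3 mm slabs and place them in the toxic mixture of 1% potassium chromate, 1% potassium dichromate and 1% mercuric chloride. The jars belong in a light-tight bath of ice and water, with new solution on days 1, 8, 15, 22 and 28 and removal on day 30. Simply shelving them in the cold room at 4 °C would forfeit around a fifth of the neurons.

The change adds almost nothing to her schedule. It reduces the greatest visible dendritic length by some 15%, which is not one of her outcomes. I recommend proceeding, with patients and controls alike impregnated in ice water.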